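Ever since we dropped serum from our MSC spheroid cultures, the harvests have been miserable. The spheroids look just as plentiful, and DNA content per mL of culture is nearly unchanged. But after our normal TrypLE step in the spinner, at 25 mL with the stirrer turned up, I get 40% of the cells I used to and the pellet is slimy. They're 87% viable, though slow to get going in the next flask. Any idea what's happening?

Your cells are probably growing fine and rupturing during the stirred digest. Residual serum may have cushioned them against shear and tempered the enzyme. The slime is released DNA, which traps more cells, and the 87% only describes those that reach the counter.

To check, digest a well-mixed pre-harvest sample in a tube for the same time, flicking instead of stirring. If it gives far more cells per mL of culture than the spinner, suspect shear.

Next time, stay at culture speed, try 0.1% poloxamer 188 in the wash and TrypLE, and finish with gentle pipetting. Dilute promptly into medium with 0.5 to 1% albumin, and give it five minutes with DNase I (about 50 U/mL, with magnesium) before spinning.

Compare this with your usual method on a split batch. Better yield and regrowth would confirm harvest damage. If intact cores remain, the spheroids may also be harder to digest, so pretreat with collagenase. If slime persists, move the digest to a gently rocked tube.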